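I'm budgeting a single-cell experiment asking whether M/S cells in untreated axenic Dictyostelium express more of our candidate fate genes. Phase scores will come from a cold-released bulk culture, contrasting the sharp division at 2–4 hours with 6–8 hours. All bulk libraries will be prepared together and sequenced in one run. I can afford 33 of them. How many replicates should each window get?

Batch effects are the usual concern in such a design, but one preparation and one run largely take care of them.

What matters more is that your windows are named for what the cells are visibly doing, and the crucial one closely follows the synchronizing treatment. Wherever transcription anticipates behavior, such names can be a phase out of step, and cells emerging from stress may be poor models of undisturbed ones. Replication only makes a mislabelled contrast more convincing.

At 3 hours these cells are already at their peak of G2 growth transcripts. Ordinary M/S markers make little showing in the first cycle, probably owing to cold shock, and tend to crest at 5–7 hours, partly inside your reference. Your score could thus be inverted, and you would credit M/S cells with fate genes that belong to growing G2 cells.

Spend the 33 libraries on three independent cultures, each sampled hourly from 0 to 10 hours, and define M/S from the lead-in to the second division. Exclude 0–2 hours from the contrast, and retain genes peaking at 5–7 hours that significantly exceed their 3-hour level. The full series is worth having because support for these hours is limited. Bin genes by peak hour, test each bin for overlap with the cytokinesis and growth cluster markers of your untreated cells, and shift the windows if needed. Before examining fate genes, confirm that the signature falls after the second division and isn't dominated by ribosomal genes.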